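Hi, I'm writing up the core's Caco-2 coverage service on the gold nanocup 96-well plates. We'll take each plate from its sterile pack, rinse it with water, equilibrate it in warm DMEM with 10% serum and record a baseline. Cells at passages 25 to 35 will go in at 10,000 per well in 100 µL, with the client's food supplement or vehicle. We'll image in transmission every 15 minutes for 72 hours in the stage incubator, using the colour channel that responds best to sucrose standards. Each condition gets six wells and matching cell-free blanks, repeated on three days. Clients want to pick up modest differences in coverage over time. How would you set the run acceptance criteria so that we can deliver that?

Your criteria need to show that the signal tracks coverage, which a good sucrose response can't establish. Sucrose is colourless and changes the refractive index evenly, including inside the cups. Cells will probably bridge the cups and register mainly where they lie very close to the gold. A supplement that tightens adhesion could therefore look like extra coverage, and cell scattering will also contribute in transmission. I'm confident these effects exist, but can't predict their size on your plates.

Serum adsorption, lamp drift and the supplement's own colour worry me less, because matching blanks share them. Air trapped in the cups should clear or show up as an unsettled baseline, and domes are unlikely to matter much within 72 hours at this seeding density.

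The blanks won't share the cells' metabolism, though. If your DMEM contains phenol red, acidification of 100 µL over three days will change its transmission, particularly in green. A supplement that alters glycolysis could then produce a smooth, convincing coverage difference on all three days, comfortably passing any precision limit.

Phenol red-free DMEM removes that risk, and endpoint staining will test whether signal follows area. Neither makes the signal larger, though. Before fixing limits, I would ask whether the cells are giving this surface sensor as much contact as they could.

Principles alone won't identify the best surface. In the limited experiments so far, Caco-2 on bare gold in serum tends to give a weaker response than on polyethyleneimine (PEI), which also tends to beat collagen IV and poly-L-lysine. Seeding 20,000 cells usually reads more stably than 10,000. Reports of the coating's benefit are mixed, so measure it on your plates.

Run both densities on bare and coated wells. For the coat, give wells and blanks 50 µL of 100 µg/mL PEI for two hours at 37°C, then two sterile water washes before the baseline. Adopt the strongest consistent condition with healthy cells, and accept runs when vehicle signal reaches its pilot range, blanks stay flat and replicate scatter is well below your promised difference.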